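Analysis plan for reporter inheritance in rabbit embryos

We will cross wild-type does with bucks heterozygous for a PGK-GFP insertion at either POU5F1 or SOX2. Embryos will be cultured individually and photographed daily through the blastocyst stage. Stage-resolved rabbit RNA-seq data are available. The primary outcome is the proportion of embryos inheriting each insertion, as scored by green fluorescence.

We will choose a separate scoring stage for each locus, starting from its strong zygotic transcription in rabbits and excluding maternal RNA. A shared early endpoint could miss carriers, because PGK reporters can follow host timing, appearing in mice around eight cells at Pou5f1 but only in blastocysts at Sox2. That pattern is qualitative and may not transfer to rabbits. We will therefore genotype an imaged subset to measure d, the fraction of carriers visible, score once separation is clean, and estimate inheritance as the green fraction divided by d.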